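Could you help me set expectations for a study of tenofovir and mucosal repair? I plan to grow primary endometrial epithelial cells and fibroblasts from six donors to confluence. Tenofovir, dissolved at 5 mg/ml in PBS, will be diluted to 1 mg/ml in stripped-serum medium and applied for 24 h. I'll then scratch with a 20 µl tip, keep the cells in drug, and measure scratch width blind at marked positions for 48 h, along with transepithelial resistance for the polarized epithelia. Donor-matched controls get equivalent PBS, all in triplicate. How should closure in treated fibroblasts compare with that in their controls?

Let's work out the exposure first. Tenofovir at 1 mg/ml is about 3.5 mM, and our cells see it for 72 hours in total. It enters cells poorly, but at this concentration we expect substantial accumulation of its phosphorylated forms. These adenine nucleotide analogues can plausibly disturb the nucleotide metabolism, signalling and proliferation that support repair.

A scratch assay relies on a living, attached sheet, so could we simply be killing it? To explain a clear delay, we'd need appreciable cell loss or retreat of the wound edges. Tenofovir has low cytotoxicity in cells lacking the uptake transporters that make kidney tubules vulnerable, and confluent primary fibroblasts are fairly tolerant. Millimolar exposure warrants a live/dead stain at the endpoint, but widespread death is the less likely outcome. Transepithelial resistance speaks only for the epithelia, so it can't provide that check for fibroblasts.

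The width measurement also suits cells that advance as a continuous front. Fibroblasts move in more individually and leave a ragged edge. With marked positions and one rule for defining that edge, this mostly adds scatter. Their speed matters more, since both groups may have filled a narrow scratch by 48 hours, so we want earlier readings too.

Finally, matching PBS controls for diluting the medium by a fifth, but not for tenofovir's acidity. A few millimolar acid in bicarbonate-buffered medium should lower pH by roughly 0.1–0.3 units after equilibration. That is unlikely to produce a large delay, and neutralising the stock removes the question.

We should expect treated fibroblasts to close more slowly than their donor-matched controls, leaving a wider gap in a largely viable monolayer. The difference should be clearest around 12–24 hours and may narrow once controls have closed, with its size varying by donor. We can read that as impaired repair at this high, topical-range concentration, reflecting migration and proliferation together.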